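Inactivating hantavirus-infected cells by lysis

Hantavirus-infected cell monolayers can remain infectious after 30 minutes in unheated 1% SDS, so choosing this detergent for its harshness risks carrying live virus out of containment. SDS, 1% Triton X-100 and 8 M urea can each fail on infected cells despite passing a test on free virus.

The cause is unknown. Viscous lysate might shield virus, or culturing lysates might simply reveal rare survivors that direct titration of free virus misses. Either way, a pass on one sample type cannot certify another.

For unheated protein lysates, start with 0.5% NP-40 substitute. Remove the medium and apply 100 µl per monolayer (about 240,000 cells at infection) for 30 minutes at room temperature. Unlike SDS, this leaves no detectable Tula, Andes or Hantaan virus in Vero E6 monolayers. Its suitability for your downstream assay isn't established, and inactivation shouldn't be assumed with heavier cell loads or complete buffers. With these or similar viruses and cells, treat every unheated detergent lysate, including NP-40, as infectious until validated.

To validate, treat your heaviest infected sample in triplicate with your exact protocol, remove the reagent and culture what remains. Include PBS-treated infected cells and processed uninfected lysate spiked with a little virus. Both controls must grow virus for negatives to count. Passage negative cultures further, and reject the protocol if any treated replicate yields virus.

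A workable recipe for removal and culture is to dilute the reagent about 25,000-fold over two rounds of 100-kDa ultrafiltration, culture the retained material on about 240,000 fresh cells for 7–9 days, and test the supernatant by immuno-plaque assay. Allow over two weeks. The spiked control matters because retained detergent might suppress growth. Survivors multiply in culture, so the result is pass or fail and does not measure the fraction killed.

If validation fails, first try adding heat where your assay permits, or change reagent, and then retest. Five minutes at 60°C in a preheated thermocycler leaves these three viruses undetectable in cell-free suspensions, whereas 15 minutes at 56°C can leave survivors. The heat treatment needed for lysates isn't established.

The denaturing buffers RLT and RNA Lysis Buffer remain good choices for RNA work: 30 minutes in either, undiluted, leaves no detectable virus in comparable monolayers. Cell-free validation is right for cell-free samples of matching medium and titre, provided the assay can measure the required reduction.

If a protein lysate stays in containment and is handled as infectious, use SDS when it suits your extraction. If it must leave unheated, start with NP-40 substitute and release it only after validation and biosafety approval of those exact conditions.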